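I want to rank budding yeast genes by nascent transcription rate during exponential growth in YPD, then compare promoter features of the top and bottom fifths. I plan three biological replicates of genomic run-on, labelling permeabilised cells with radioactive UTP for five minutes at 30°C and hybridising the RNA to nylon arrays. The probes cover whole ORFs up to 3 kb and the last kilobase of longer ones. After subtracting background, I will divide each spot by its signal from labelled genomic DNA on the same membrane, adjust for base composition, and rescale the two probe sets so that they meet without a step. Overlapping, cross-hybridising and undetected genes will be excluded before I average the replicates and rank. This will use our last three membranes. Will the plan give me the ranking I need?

Dividing by genomic DNA handles differences in spotted DNA and hybridisation, and your composition adjustment handles unequal UTP incorporation. Excluding overlapping and cross-hybridising genes removes the main sources of misassigned signal. Dropping undetected genes means that your bottom fifth is the lowest of those detected, which limits the claim without spoiling it. Three replicates should be adequate for such broad groups.

The harder issue is whether signal per base means the same thing for every gene. Run-on labels the stretch that each polymerase travels after permeabilisation, typically a few hundred nucleotides, with no new initiation. Label is therefore shifted downstream, leaving the start of a gene underrepresented and carrying some signal beyond the ORF. Those end effects occupy much of a 500-base probe but little of a 3 kb one. Polymerases are also unevenly distributed, so any excess near the start weighs heavily in a short gene and is missed entirely by a last-kilobase probe. Genomic DNA is labelled throughout and cannot correct either effect.

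Rescaling the probe sets removes the visible step at 3 kb, but leaves any trend with length among the whole-ORF probes, which cover most yeast genes. Such a bias would largely cancel if you compared each gene with itself across conditions. In a ranking between genes it remains, and all three replicates will reproduce it. Your extreme fifths would be partly selected by length. Since length is associated with function, as in the short ribosomal protein genes with their distinctive promoters, you could obtain convincing promoter differences that partly reflect the measurement.

I am fairly confident that some bias will remain, though unsure of its size or net direction. Simply flattening the trend could erase real biology, because highly transcribed genes do tend to be short. Use the three membranes as planned, but choose your top and bottom fifths within narrow length bands, keeping the probe types separate, and treat the overall ranking as approximate.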